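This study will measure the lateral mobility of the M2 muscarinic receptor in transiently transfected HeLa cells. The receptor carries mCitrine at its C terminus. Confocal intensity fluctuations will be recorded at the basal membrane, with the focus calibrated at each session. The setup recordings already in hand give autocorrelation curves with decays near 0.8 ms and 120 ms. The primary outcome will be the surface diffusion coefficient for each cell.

Before batch fitting, we will double the pinhole diameter on several cells and check whether the faster decay slows. Receptor on internal membranes also crosses the focus, so assuming blinking could misassign it to the surface.

If the decay slows, we will fit the sum of slow 2D and fast 3D diffusion, multiplied by a photophysics factor initialized at 5–10 µs and kept well below the fast time. If it is unchanged, we will model it as photophysics. Surface mobility will be D = w₀²/(4τslow), using the calibrated lateral radius and the slow diffusion time.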